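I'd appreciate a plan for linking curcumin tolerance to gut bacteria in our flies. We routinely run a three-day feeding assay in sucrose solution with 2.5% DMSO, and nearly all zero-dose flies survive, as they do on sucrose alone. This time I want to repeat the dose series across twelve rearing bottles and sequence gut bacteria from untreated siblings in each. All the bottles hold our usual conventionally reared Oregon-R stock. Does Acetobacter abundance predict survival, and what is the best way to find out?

You can use your established assay as it stands. The thing I check in any fly microbiome proposal involving DMSO is whether the flies will be made germ-free or recolonized. Germ-free adults can die from 2.5% DMSO alone, and adding a bacterium back does not guarantee tolerance. Those experiments should start at about 0.25%, with the solvent tested in each condition.

Your flies all keep their ordinary microbes, and you already know that this stock tolerates this solution for three days. Sequencing their siblings changes none of that. Here is how I would proceed.

1. Collect adults of matched age from every bottle. Randomly assign some to sequencing and the rest to feeding, keeping the bottle identity on every tube.

2. Sample the sequencing flies on the day exposure starts. Surface sterilize them, dissect the guts, and include extraction blanks. Add quantitative PCR if you want bacterial load as well as proportions.

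3. Prepare curcumin stocks at 40 times each final dose, and use 250 µL per 10 mL of feeding solution. Protect them from light and check for precipitation.

4. Give flies from each bottle the whole dose series, including your usual vehicle control. House the sexes separately, use replicate vials, and randomize their incubator positions.

5. Record deaths at fixed times through day three, and confirm that the controls look as they normally do.

6. Model survival using dose, sex, Acetobacter abundance and the interaction of dose with abundance, allowing for grouping by vial and bottle. That interaction addresses your question.

You have twelve independent microbial communities however many flies you count, so report confidence intervals and expect to detect only a fairly strong relationship. Describe it as an association, because bottles can also differ in crowding and food quality.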